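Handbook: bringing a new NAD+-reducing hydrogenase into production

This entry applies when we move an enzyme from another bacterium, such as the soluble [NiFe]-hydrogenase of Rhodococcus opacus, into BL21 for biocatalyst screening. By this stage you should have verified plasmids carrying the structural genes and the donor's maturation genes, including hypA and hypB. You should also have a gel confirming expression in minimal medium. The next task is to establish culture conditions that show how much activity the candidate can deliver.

The natural first move is to copy a Cupriavidus necator recipe, but those recipes point in different directions. Its soluble hydrogenase in M9 autoinduction gets enough nickel from 1 µM without a permease, while 25–100 µM is no better and can be worse. Its IPTG-induced regulatory hydrogenase may profit from 100 µM even with one. The difference is unexplained and reports are mixed, so determine the dose for every new enzyme.

1. Calculate the minimum. Expected mg/L divided by kDa gives µM nickel bound, at one nickel per complex. Supply more, because cells take up only part.

2. Allow slow maturation. Begin with M9 containing 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin, at 22–25°C. IPTG induction can leave a soluble hydrogenase inactive.

3. Set up 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, three cultures each, and track growth. This is the essential step, since one dose cannot reveal either shortage or excess.

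4. Collect samples at several times around 36–40 hours, because complexes can fall apart in older cultures.

5. Protect the enzyme during lysis with argon and 50 mM succinate. Assay NAD+ reduction under H2, adding 5 µM NADH so that an activation lag does not distort the rate. Confirm that these borrowed conditions suit your candidate.

6. Normalize to protein so that cultures are comparable: U/mg = (ΔA340 per minute × assay mL)/(6.22 × path length in cm × mg protein).

7. Record the lowest dose reaching top activity as the standard, because more offers no return.

8. If activity remains poor, try HoxN1 and repeat the series. For the Cupriavidus soluble enzyme, extra nickel partly offsets absent HypA and HypB but cannot match this permease.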